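Prototype fitting is meant to locate the places in an image that pull on our memory of a dot. You tell it how many places there are, and it tells you where. Give it too few, and it merges neighbours and misplaces them.

Or take an MRI contrast probe, whose potency is read from one slope. That presumes constant potency. If potency climbs with concentration, probably through molecules associating, the slope exaggerates the dilute value. Each method bends its answer around its premise.

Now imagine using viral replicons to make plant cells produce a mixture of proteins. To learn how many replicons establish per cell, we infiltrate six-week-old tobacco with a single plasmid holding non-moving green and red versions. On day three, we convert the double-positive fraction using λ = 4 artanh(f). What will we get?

Our premise is equal colour shares, and the answer that bends is λ. Any inequality reduces mixed cells, so we'll get too few founders, and may abandon a usable vector.

Remember that one plasmid buys you equal delivery only. Green can be down at 13–32% of founders, and your estimate down by as much as half. You can't recover two unknowns from one fraction, so count three classes: green-only G, red-only R, and both, B. The green mean is ln(1 + B/R), and the red is ln(1 + B/G). With counts of 100, 500 and 400, you get 0.6 plus 1.6, so report 2.2 founders with a green share of 27%.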